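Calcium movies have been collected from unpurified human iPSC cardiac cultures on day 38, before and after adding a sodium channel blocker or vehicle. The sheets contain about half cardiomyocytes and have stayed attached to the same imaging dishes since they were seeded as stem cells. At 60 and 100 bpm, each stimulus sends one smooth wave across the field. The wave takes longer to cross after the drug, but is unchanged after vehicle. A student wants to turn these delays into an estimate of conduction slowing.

Calculate velocity from distance and delay as usual, and attribute the slowing relative to vehicle to the drug.

The calculation follows from how the movie arises. Each region excites its neighbours through gap junctions, and calcium rises shortly after excitation. A steady front moving at speed v therefore produces a signal at distance x at time t = t₀ + x/v. A calcium lag shared by all regions only changes t₀. Fit activation time against distance along the propagation path, and take v = 1/slope. For each dish, fractional slowing is 1 − v(after)/v(before), measured at the same pacing rate. Compare this quantity between drug and vehicle dishes.

This reasoning assumes a continuous sheet. That can fail when unpurified cardiomyocytes are dissociated after about day 20, because they may regroup into poorly connected clusters that add delays of their own. Cultures needing transfer are therefore best replated on days 12-18. These cardiomyocytes, however, formed in their imaging dishes and never had to rebuild their connections. Recording on day 38 does not create that problem, so the schedule and the analysis can stand.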